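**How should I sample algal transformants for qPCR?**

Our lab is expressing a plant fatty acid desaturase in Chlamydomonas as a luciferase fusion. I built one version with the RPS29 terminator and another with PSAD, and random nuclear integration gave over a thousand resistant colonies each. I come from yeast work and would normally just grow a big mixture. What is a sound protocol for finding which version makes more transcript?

**Best answer**

Let a luciferase screen decide what goes into the RNA prep. Resistant Chlamydomonas colonies are often mostly non-expressing, with positive rates anywhere between under 5% and about 80%, partly depending on the terminator. At low rates, background can swamp pooled RT-qPCR even though luminescence shows a clear difference. A bigger mixture is just as dilute.

1. Transfer about 160 random colonies per version into 96-well plates with 200 µL TAP per well, and grow them for three days. Keep the numbers equal, since a larger search tends to find brighter winners.
2. Measure luminescence, deduct the untransformed parent's reading, and divide by chlorophyll fluorescence (440 nm excitation, 680 nm emission). Note the fraction above background, f.
3. If f is low, keep the top five per version. Getting five positives takes around 5/f colonies, so extend both screens equally if either falls short. If most clones of both versions express, enrichment may be unnecessary.
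4. Grow the chosen clones individually and assay them again, as expression can fade quickly.
5. Combine equal cell numbers and make DNase-treated RNA. Each pool counts as one biological sample, so repeat the transformation, or extract clones individually to see their spread.
6. Take transgene Cq minus reference Cq for ΔCq. Subtract the RPS29 value from the PSAD value for ΔΔCq, then calculate 2^(−ΔΔCq).
7. Scrape together each version's leftover colonies, culture them overnight, and read luciferase.

Publish f and the unselected activity next to your fold change. After enrichment, that ratio describes the best expressers and cannot stand for the population. It also overlooks clones making RNA without active protein.

The basis for this advice is limited and other groups' experiences are mixed, so treat 160 and five as starting values. Make sure your amplification is well clear of parental and no-reverse-transcriptase controls, and that brighter cultures contain more transcript.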